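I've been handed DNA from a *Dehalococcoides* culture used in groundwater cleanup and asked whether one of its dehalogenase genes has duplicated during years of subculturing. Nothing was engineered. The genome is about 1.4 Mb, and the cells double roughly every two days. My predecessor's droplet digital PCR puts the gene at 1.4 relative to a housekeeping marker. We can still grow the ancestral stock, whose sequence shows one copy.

DNA from replicating cells contains more of whatever lies near the origin. On the map, my gene is close to it and the marker is near the terminus, so 1.4 could be one copy. I'm tempted to dismiss that with a two-day doubling time, but I don't know this organism's fork speed. Replication might occupy half the cycle.

I need a single-copy reference within about 10 kb of the gene. I'll duplex the pair, compute λ = −ln(negative/total droplets) for each, and take gene/neighbor. Replicate ancestral cultures at a matching growth stage will give me the one-copy value and its scatter.

I'll also run neighbor/marker in both lines. If the ancestor is similarly elevated and gene/neighbor stays at baseline, I have no evidence of duplication. If only the subcultured line is elevated, a duplication might include my neighbor too, so I'd need sequencing. I'd also sequence if gene/neighbor repeatedly came out high.

I have no evidence yet for this bias in our organism. The ancestor will tell me how large it is, and I won't carry one correction factor between harvests.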